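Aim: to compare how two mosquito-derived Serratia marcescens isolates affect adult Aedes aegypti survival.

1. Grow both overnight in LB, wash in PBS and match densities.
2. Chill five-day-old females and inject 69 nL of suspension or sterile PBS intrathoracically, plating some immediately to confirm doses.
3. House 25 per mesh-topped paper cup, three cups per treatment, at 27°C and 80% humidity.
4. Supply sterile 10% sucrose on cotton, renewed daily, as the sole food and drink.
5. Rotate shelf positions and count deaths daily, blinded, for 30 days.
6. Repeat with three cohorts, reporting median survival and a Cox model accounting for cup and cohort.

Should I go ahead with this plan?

Following a mosquito through the procedure, I first meet chilling and a needle wound, both of which can cause deaths and alter immunity. Both isolate groups share them, and the PBS group shows their cost. Spent LB could deliver secreted proteases and other toxins, but washing removes most of that material. Pigment or clumping could make equal optical densities represent unequal live doses, which plating freshly injected females should reveal.

The sucrose pad is also potential food for Serratia, so mosquitoes could seed it and expose their cupmates. However, it starts sterile, offers little nitrogen and is replaced daily, and any oral dose should matter little beside bacteria already multiplying in the body cavity. Sugar alone sustains adult females for weeks, while high humidity and fresh cotton limit dehydration. Paper cups can become damp or contaminated, but each holds one treatment, and cup effects are included in the model.

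What remains is the other thing the needle does: it bypasses the gut barrier. Serratia that a mosquito tolerates in its gut can grow very rapidly in haemolymph at 27°C. As a rough estimate, hourly doubling would turn a hundred cells into a million in about thirteen hours, so even a modest dose could kill most females within one to three days. Isolates whose killing times differ by many hours could then have the same recorded median, and a Cox model cannot recover the order of deaths that all fall between the same two checks.

I would go ahead with one change: count deaths roughly every four to six hours for the first three days, then daily as planned. I am confident that the handling and housing are reasonable, and moderately sure that daily counts alone would risk hiding a real difference between the isolates.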